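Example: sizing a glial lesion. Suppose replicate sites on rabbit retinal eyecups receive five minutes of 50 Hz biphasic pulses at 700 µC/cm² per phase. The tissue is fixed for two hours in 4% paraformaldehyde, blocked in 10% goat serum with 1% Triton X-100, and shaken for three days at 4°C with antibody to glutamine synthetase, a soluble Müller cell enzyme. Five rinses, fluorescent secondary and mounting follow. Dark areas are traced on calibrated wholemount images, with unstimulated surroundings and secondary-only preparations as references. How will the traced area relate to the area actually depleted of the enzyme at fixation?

Triton removes membrane lipids as well as admitting antibody, so it could wash out a soluble enzyme. Here, however, it follows two hours in 4% paraformaldehyde, which adequately crosslinks protein in a retina only roughly 0.15 to 0.2 mm thick. Enzyme that leaked from injured cells and washed away beforehand is part of the true depletion, while enzyme still present should mostly stay put. Bright surrounding tissue confirms both retention and epitope survival.

Shaking and rinsing could dislodge fragile stimulated tissue, leaving a dark hole that a secondary-only control would not explain. Fixation strengthens the tissue before that agitation, though, and the weakest part is the lesion centre, which is also the most likely to be depleted already. Losing some of that centre would leave the traced outline unchanged. To inflate the area appreciably, a tear would have to extend into the better-preserved, enzyme-containing margin. That is less likely, and would generally show as a sharp edge with no tissue background, recognisable by transmitted light or by focusing through the mount.

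Swelling or residual vitreous could slow antibody entry and mimic depletion. Three days of incubation after 1% Triton should give adequate access in such thin tissue, however, and injury tends to open barriers. Patchy access would also be unlikely to reproduce the stimulation footprint at successive sites while sparing the surroundings.

The traced area should therefore approximate the area depleted of glutamine synthetase at fixation, with modest uncertainty from the graded border and mounting, and no large systematic enlargement expected. Any visibly torn site should be recorded separately. The measurement is the projected area of substantial enzyme loss, which need not equal the area of Müller cell death.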